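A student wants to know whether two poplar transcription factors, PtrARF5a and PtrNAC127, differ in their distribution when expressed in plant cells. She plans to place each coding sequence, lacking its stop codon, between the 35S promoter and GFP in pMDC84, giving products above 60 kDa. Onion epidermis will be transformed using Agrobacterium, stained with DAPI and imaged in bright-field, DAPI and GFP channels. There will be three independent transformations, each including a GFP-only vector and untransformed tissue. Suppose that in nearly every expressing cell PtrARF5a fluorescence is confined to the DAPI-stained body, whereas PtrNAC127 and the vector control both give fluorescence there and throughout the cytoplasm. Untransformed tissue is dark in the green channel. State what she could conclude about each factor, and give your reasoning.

Let's start with what this assay needs from the material. GFP localisation works best in transparent cells with a distinct nucleus, and onion epidermis is a classic choice because it is one cell thick and lacks chlorophyll. We silently assume that onion will read a poplar protein's targeting signals. Nuclear import machinery is well conserved across flowering plants, so that is reasonable, although poplar-specific partners may be missing.

We also rely on telling the nucleus from the cytoplasm, which the vacuole squeezes into a thin layer, some of it around the nucleus. Could we be overlooking cytoplasmic PtrARF5a? We might miss a small pool, but the other two constructs show that cytoplasmic GFP is visible here. DAPI identifies the nucleus, and the dark untransformed tissue argues against autofluorescence.

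Finally, we assume that the fluorescence comes from intact protein. Free GFP, at about 27 kDa, diffuses through nuclear pores, whereas fusions above 60 kDa cross much more slowly. Since PtrNAC127 resembles the control, could its tag have been clipped off? To explain the pattern, released GFP would have to supply most of the cytoplasmic signal. That is possible, but nothing here points to extensive cleavage, and incomplete import or cytoplasmic retention is quite ordinary for a transcription factor. An anti-GFP blot would check this, which repeated imaging cannot do.

So we can conclude that the two fusions distribute differently in onion cells. PtrARF5a is concentrated in the nucleus, consistent with active import and a role in transcription. PtrNAC127 is most likely in both nucleus and cytoplasm, with that assignment resting on the fusion being intact. Its pattern is compatible with a transcriptional role, but it does not demonstrate specific nuclear targeting or regulated shuttling. She should report both as the distributions of overexpressed, C-terminally tagged proteins in onion.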